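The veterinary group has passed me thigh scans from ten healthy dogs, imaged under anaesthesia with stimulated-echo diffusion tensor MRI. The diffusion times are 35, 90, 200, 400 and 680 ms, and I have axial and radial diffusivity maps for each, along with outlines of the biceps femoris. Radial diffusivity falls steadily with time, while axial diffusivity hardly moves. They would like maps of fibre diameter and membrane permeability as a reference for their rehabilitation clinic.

The random permeable barrier model suits that falling radial curve. Its unknowns are free diffusivity D0, membrane time scale τ and membrane density ζ, giving diameter a = 2√(D0·τ)/ζ and permeability κ = √(D0/(4τ)). Since τ and ζ trade off, single voxels will need constraints.

My biggest decision is D0. The flat axial diffusivity (AD) looks like a ready substitute, but it is probably too high. The model would read the excess as extra restriction, shortening τ and raising ζ, and I would hand over fibres that look too thin and too leaky. In healthy human legs, fitted D0 is about 0.9 times AD. That figure has no histology behind it, so these dogs need their own calibration.

First I'll average radial diffusivity across each dog's muscle at every time and fit all three parameters freely. I'll divide each fitted D0 by that dog's mean AD above 50 ms, which leaves out the 35 ms scan. The group's ratio times each dog's mean AD becomes its fixed D0.

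Next I'll bound τ around the regional estimates, using the human range of 350–750 ms only for orientation. I'll match each voxel against 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise at our scans' level, and take the median of the best matches.

Believable numbers won't reassure me, because random parameters already give diameters of mostly 25–100 µm. I'll compare my histograms with such draws, and my maps with the regional free fits. Then I'll refit with D0 shifted by ±10%. If τ crowds its lower bound, I'll suspect a high D0, and if it crowds the upper bound, a low one.

The clinic should compare diameters, trusting rankings above absolute sizes. I'll explain that the permeability map mostly reflects my D0 and τ bounds and should not be read as membrane physiology.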